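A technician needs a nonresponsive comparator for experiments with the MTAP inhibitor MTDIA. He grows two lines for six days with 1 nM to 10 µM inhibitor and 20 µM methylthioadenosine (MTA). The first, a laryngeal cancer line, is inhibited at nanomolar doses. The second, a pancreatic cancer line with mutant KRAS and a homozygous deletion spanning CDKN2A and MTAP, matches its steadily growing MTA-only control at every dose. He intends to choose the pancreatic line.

**Question 1. When can six days without a response be misleading?**

It can mislead when cells express MTAP and respond slowly. Such cells may look untouched on day 6 yet show a nanomolar IC50 on day 12, perhaps because they initially make extra enzyme. They need about 12 days with added MTA before being called nonresponsive, however well the positive control performs.

**Question 2. Does that concern apply to the pancreatic line?**

No, because both copies of MTAP are deleted. The drug has no target in these cells, and they cannot raise production of an enzyme whose gene is missing. A flat curve is the expected result, and longer treatment would not uncover a delayed effect of MTAP inhibition.

**Question 3. What should he do with the data?**

He should analyze them as usual and adopt the line as his comparator. He divides each treated count by the MTA-only count and, since no ratio approaches 0.5, reports an IC50 above 10 µM at six days with 20 µM MTA. He should describe the comparator as MTAP-deleted.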